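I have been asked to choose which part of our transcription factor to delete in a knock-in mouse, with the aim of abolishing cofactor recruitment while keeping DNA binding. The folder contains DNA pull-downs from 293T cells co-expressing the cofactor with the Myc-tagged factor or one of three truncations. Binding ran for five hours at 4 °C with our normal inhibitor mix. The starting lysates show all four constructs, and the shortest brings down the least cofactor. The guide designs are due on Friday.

A quick choice could give us a mouse lacking a region that has nothing to do with recruitment. The shortest construct might bind perfectly well and simply be destroyed during those five hours. Truncation can expose a degradation signal, our mix does little against the proteasome, and cold is no guarantee. The starting lysates only tell me what went into the tube.

So I need a protected repeat before I design guides. I will dilute 10 mg/mL MG-132 in DMSO 1:500, fresh, to give 20 µg/mL on top of our protease and phosphatase inhibitors. It goes into every lysate, controls included, and into all dilution and binding buffers.

First I will run a small version with and without the drug, matching the DMSO. I will boil samples of the complete bead slurry at zero and five hours and probe for Myc and the cofactor. Survival is the late signal divided by the early signal, and I want it near one for everything. Otherwise I must shorten binding or change inhibitors, since dividing by a nearly absent bait band will tell me nothing.

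Two other things could mislead me. Recruitment can depend on whether the DNA site holds a monomer or a dimer, so I will confirm that our probe supports the interaction. Each construct might also change how much cofactor the cells contain. My score will therefore be bound cofactor over input cofactor, minus the same ratio from a cofactor-only lysate, compared at similar Myc recovery. If the inputs are far apart, I will make the cofactor separately and add equal portions.

The dose comes from limited experience with N-terminally deleted Oct4, so my pilot decides whether our protein needs it. I will nominate a region only if its truncation survives, reaches the DNA, and still recruits poorly.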